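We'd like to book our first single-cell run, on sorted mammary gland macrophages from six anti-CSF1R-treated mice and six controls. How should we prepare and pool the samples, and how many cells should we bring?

I'd hashtag each mouse separately and pool treated and control cells together, aiming to recover 1,500 to 2,000 macrophages per mouse. Your replicates are the mice, so untagged pooling would lose your statistics. Run two 10x 3' lanes, each containing three treated and three control animals, on separate days if twelve dissections would be slow.

Do a practice sort before booking, with a few treated and control mice on your actual regimen, because depletion will make the treated samples limiting. Count CD11c+ ductal and CD206+ stromal macrophages separately, since brief blockade can deplete subsets unequally and either could run short. Sparing of CD206+ cells is inconsistent and may not apply to mammary gland, so budget for losing 80 to 95% of both until you have counts.

Take the same glands from every animal, remove the lymph nodes, and record oestrous stage. Mince and digest for 30 to 45 minutes at 37°C in about 1 to 2 mg/ml collagenase with 0.1 mg/ml DNase I. Keep everything cold afterwards to limit stress gene induction, filter at 70 micrometres, and lyse red cells.

Block Fc receptors, add hashtags with the sorting antibodies, and wash three times. Sort live CD45+ CD64+ F4/80+ singlets, excluding Ly6G+ and Siglec-F+ cells. Gate generously on CD11b, since ductal macrophages express little, and avoid CD115, which treatment interferes with. Use a 100 micrometre nozzle and collect into BSA-coated low-bind tubes.

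Aim to sort 10,000 cells per mouse and bring about 50,000 per pool, at 700 to 1,200 cells per microlitre in PBS with 0.04% BSA, without EDTA and above 85% viability. Count after spinning, because you can lose half. Loading about 20,000 per lane should recover 10,000 to 12,000, but confirm the numbers and hashtag format with your facility. Load within an hour, and request around 30,000 read pairs per cell plus the hashtag library.

If treated yields are low, take more glands from everyone and accept unequal contributions. If timing is difficult, fixed-cell Flex allows storage but needs more cells. Sorting all CD45+ cells is better if you also want monocytes and other responders.

Record macrophages per gram for each subset at the sort, because balanced pooling hides the depletion, and compare expression by pseudobulk per mouse within each subset.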